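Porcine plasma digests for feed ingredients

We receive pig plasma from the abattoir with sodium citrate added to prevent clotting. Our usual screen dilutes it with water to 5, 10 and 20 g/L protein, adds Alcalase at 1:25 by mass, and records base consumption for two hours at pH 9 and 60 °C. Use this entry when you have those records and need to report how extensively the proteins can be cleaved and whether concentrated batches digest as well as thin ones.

At a fixed enzyme-to-protein ratio, dilution leaves the amount of plasma salts and anticoagulant per unit of enzyme unchanged. Even the thinnest digest may therefore be suppressed, and agreement between dilute runs does not make them a baseline. With citrated bovine plasma, expect small solutes to cost a third to a half of the measured degree of hydrolysis (DH). The evidence covers only one enzyme and one plasma source, so check the size for pig plasma as follows.

1. Reserve some untreated plasma, which you will need for comparison.
2. Dialyse the rest cold against distilled water, using a cutoff near 14 kDa. This step matters most, because it removes the solutes that dilution carries along.
3. Change the water until its conductivity stays near that of fresh water, about 1 µS/cm. Elapsed time alone does not show that removal is complete.
4. Remeasure protein and calculate all dilutions and enzyme doses from the new value, because dialysis changes the concentration.
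5. Digest both preparations at the lowest and highest loadings at least, so that loading and treatment can be separated.
6. Calculate DH (%) = 100 × V × N / (m × α × h). V is base volume in mL, N is normality and m is protein in grams. Here α is 0.992. If you borrow the bovine h of 8.3 meq/g, state that assumption.
7. Compare levels and trends. The gap measures the effect of dialysis, and a trend that vanishes should not be attributed to protein concentration. Confirm the gap with a free amino group assay to help exclude titration artefacts.
8. Compare peptide sizes at matched DH, since equal cleavage can give different products.

Do not blame citrate without adding it back to dialysed plasma. If production will use untreated plasma, base production estimates on the untreated runs.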